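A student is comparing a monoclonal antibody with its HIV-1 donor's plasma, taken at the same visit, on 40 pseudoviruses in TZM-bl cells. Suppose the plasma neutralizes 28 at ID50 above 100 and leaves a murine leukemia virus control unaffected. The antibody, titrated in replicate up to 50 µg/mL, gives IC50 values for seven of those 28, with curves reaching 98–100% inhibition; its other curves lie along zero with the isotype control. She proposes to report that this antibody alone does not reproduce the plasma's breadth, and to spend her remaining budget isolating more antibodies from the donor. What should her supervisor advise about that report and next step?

Could the plasma's breadth come from something other than antibodies? I think first of antiretroviral drugs or toxicity, since both lower the luciferase signal. But the usual murine leukemia virus control shares the HIV backbone, so toxicity and reverse transcriptase or integrase inhibitors should suppress it too. It was unaffected. An entry inhibitor could slip past that control, but these are uncommon, and nothing here suggests one.

Could the antibody be broad yet look narrow? A dead preparation would not neutralize seven viruses almost completely. Could partial neutralization be hiding below the IC50 threshold? I would then expect shallow slopes or low plateaus. These replicated curves sit at zero with the isotype control.

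Was the top dose too low? Plasma holds roughly 10 to 20 mg/mL of IgG. At a 1:100 dilution, that is 100 to 200 µg/mL. This one antibody would need to make up a quarter to a half of all IgG just to reach the dose she tested. That is implausible, and at that dose it still does nothing to 21 viruses the plasma neutralizes. The shared visit also removes timing as a likely explanation.

So what supplies the missing activity? I expect other antibodies. They could be broader relatives of this one, a separate broad lineage, or several narrow specificities. Her data cannot choose among these, but her claim does not require it. Further isolation addresses that question, although recovery is never guaranteed.

I am confident the supervisor should approve both proposals. She should report that the antibody neutralizes seven of the 28 plasma-sensitive viruses at up to 50 µg/mL and does not alone reproduce the plasma's breadth. Then she should isolate more antibodies.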